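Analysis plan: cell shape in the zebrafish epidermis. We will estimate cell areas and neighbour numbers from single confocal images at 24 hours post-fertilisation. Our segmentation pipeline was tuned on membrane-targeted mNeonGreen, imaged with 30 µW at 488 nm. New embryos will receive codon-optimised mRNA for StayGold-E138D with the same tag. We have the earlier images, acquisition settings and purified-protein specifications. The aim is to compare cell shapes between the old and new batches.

Excitation will be fixed before any shapes are compared, because faint boundaries can merge cells and inflate their areas. The provisional setting is 60 µW. In such embryos E138D gives about half the signal of mNeonGreen, mStayGold only equals it, and mBaoJin falls below it. Purified-protein values will not be used, since even a cautious discount can leave power twofold too low.

1. Each green mRNA will be co-injected with identically tagged mScarlet3 mRNA, about 40 pg each.
2. About 20 embryos per construct will be imaged, three fields each, at identical settings.
3. After subtracting laser-off backgrounds, green/red ratios will be averaged within embryos and compared by Kruskal–Wallis and Dunn's tests.
4. With B as the mean E138D ratio over the mean mNeonGreen ratio, power will be 30 µW/B, provided excitation is below saturation.
5. Segmentation will proceed once raw signal and boundary quality match the archive.

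Power will not be reduced to spare the fluorophore. E138D's strength is slow bleaching, and single images bleach little. The starting value comes from one confocal system, so our measured B takes precedence.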